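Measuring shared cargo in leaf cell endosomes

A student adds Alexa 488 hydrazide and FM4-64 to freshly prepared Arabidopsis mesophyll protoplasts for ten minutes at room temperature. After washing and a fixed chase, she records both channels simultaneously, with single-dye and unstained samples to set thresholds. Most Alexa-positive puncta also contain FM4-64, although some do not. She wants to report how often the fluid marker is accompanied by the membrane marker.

Most people would first count the puncta in the existing images, and that is appropriate here. Brief warm labelling can mislead when a cell wall delays one dye more than the other, which is why intact plant cells are loaded with both on ice. Fresh protoplasts have no wall, so both dyes reach the membrane essentially at once. The student should divide double-labelled puncta by all Alexa-positive puncta in each protoplast, using her control thresholds, and summarize across independent preparations. She can report this as co-occurrence at her chosen chase time without repeating the labelling.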